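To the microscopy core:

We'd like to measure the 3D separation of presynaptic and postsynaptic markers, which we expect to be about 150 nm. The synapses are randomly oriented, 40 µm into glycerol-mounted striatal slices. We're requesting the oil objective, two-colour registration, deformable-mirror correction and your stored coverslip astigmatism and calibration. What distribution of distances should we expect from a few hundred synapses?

From the core:

Your distances combine two directly imaged coordinates with a third inferred from spot shape, well away from where that inference was calibrated. If the shape responds less than expected, only that coordinate shrinks, and lengths come to depend on orientation.

At 40 µm, residual higher-order spherical aberration has this effect even after our mirror is optimized. Side-by-side marker pairs should read near 150 nm, while vertically stacked pairs will read short. You would get a lowered mean and a tail that could pass for a class of narrower synapses.

We recommend raising the astigmatism for your depth. Send us the buffer's refractive index, and we'll simulate both colours at 40 µm, retaining the uncorrected orders, to find the amplitude that reproduces each coverslip calibration curve. We'll apply it after correction and verify z with stage steps scaled for focal shift. Measured separation should then show no trend with synapse orientation.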